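A control with activity of its own can conceal the effect you came to measure. In brain sections, a nitric oxide donor left to decay seems a harmless blank. Yet it can almost abolish receptor responses, probably through breakdown products, so real inhibition by fresh donor would be missed beside it.

Similarly, injected vancomycin is supposed to spare a rat's gut bacteria, yet repeated doses lower bacteria-related blood metabolites much as oral doses do, possibly by entering bile. In both cases, the comparator does some of the treatment's work.

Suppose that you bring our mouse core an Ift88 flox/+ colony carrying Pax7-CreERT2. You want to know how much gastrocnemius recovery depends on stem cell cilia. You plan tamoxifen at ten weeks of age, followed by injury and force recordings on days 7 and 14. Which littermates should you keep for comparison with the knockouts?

The most plentiful candidates, Cre-positive flox/+ mice, resemble the spent donor and the injected rats in being only presumed unaffected. Deleting one Ift88 allele in adult muscle stem cells can itself reduce ciliation and regeneration. The amount is uncertain, but using these mice as controls makes cilia seem less important.

Keep Pax7-CreERT2/+; Ift88 +/+ littermates, and give them the same tamoxifen as the knockouts. Estimate group size as 16 × (SD/difference)² from pilot data. Mate two flox/+ parents, one with a single Cre allele, and breed about eight times that number. Exclude Cre-positive heterozygotes or analyze them as a separate partial-loss group.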